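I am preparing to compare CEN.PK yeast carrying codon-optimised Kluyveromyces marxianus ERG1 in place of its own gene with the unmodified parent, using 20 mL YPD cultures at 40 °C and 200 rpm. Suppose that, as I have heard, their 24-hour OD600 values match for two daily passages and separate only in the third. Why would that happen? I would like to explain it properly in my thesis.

Expect that pattern: in this system, the replacement strain pulls ahead at passage three and keeps its lead through passage seven. The reason for the wait is still unsettled. The cells may have to adapt to 40 °C before the gene helps. Alternatively, the engineered strain may grow faster from the outset, with the parent catching up before you take the daily reading. Equal densities at 24 hours do not demonstrate equal rates.

You can check the second possibility cheaply. Raise five single-colony precultures per strain at 30 °C, inoculate your hot flasks at OD600 0.1, and read them every 2 to 3 hours during the first passage. Curves that separate and then converge would show that the endpoint hides an early difference. Overlapping curves would be compatible with adaptation, without proving it.

Whichever you see, reset every culture to 0.1 in fresh YPD each day for seven passages, applying a two-sided Welch's t-test to each day's densities. In the thesis, present adaptation as a possible explanation, and rest your claim of a benefit on the comparison after growth has stabilised.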